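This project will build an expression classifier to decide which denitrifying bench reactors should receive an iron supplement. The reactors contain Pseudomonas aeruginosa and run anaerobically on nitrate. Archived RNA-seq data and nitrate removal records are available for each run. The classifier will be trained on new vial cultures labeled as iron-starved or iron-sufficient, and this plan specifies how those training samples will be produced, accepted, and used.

Produce the starved class by adding calprotectin to iron-replete medium, and assign that label only when growth and induction occur together. Iron omission nearly arrests nitrate-respiring cells with little change in PrrF or pvdS. Labels based on low density or cellular iron could therefore train a detector of stalled growth. Calprotectin sequesters Fe(II) while allowing growth and strong induction of both markers.

1. Prepare defined medium with 10 mM nitrate, 5 µM Fe(II), 6 µM zinc, 0.3 µM manganese, and 0.1 µM each of copper and nickel. Add 1 mM calcium for high-affinity binding.
2. Exchange the protein into 20 mM Tris, 100 mM NaCl, pH 8.0. Divide A280 by 18,450, using a 1 cm path, to obtain heterodimer molarity.
3. Pilot 0, 10, and 20 µM alongside an omission culture. This check is necessary because support rests mainly on one strain and medium, and outside results are inconsistent. Select the smallest dose that induces PrrF while viable counts increase.
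4. Inoculate independent, metal-replete precultures at OD600 0.05 into stoppered, acid-washed glass vials purged of oxygen. Add the selected dose or an equal volume of buffer, and harvest after about 8 hours at 37°C.
5. Require elevated nirS or hemN relative to aerobic cultures in both classes. For the starved class, also require continued growth and increased PrrF, feoB, and phuR.
6. Exclude total cellular iron, pyoverdine, pvdA, and antR from the acceptance criteria. The first three may show no change despite a response, and antR may move opposite to its aerobic direction.
7. Examine znuA and mntH2, and restrict classifier features to established iron-regulated genes, because calprotectin also binds zinc, manganese, and nickel.
8. Train on accepted samples, validate on held-out culture batches, and score the archive.
9. Test supplementation on reactor subsamples before recommending it. Include stalled reactors with negative scores, since severely deprived cells may lack the signature.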